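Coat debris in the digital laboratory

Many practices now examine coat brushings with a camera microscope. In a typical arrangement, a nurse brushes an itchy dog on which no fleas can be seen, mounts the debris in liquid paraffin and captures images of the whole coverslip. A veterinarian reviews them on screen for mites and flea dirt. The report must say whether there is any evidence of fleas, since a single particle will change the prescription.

A report of "no flea dirt" based on these images would wrongly clear some lightly contaminated dogs. Conventional microscopy can miss nearly half of detectable positives, probably because one or two fragments hide among other debris, and a camera photographs the same clutter. Water instead spreads the blood in each fragment into a conspicuous stain.

Therefore, remove the hair and halve the debris while it is dry, excluding bloody crusts. Scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes. Tap the back to shed the debris, and look for reddish halos. Image the other half in paraffin, searching every field for mites and dark red, comma-shaped or round particles.

One halo or one characteristic particle makes the sample positive. Report "not detected" only when both halves are negative. If the paper alone reacts, check for bleeding skin, which can also stain it.

The evidence is limited and concerns ordinary microscopes, so record both results to learn how your instrument compares.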